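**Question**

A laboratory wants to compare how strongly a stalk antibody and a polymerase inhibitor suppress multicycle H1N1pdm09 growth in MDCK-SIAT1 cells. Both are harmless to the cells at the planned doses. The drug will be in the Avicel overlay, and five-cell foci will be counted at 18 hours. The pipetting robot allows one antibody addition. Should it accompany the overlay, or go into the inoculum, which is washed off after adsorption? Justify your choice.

**Model answer**

Toxicity from overnight exposure need not influence the choice, because the doses are harmless.

The options differ in how much of a repeating process they cover. An agent confined to the opening round gets no credit for what it could do in subsequent rounds, so comparing it with an agent that stays confounds potency with duration.

With inoculum dosing, the antibody would face only incoming virions, while the drug acted all night. The antibody would lose its probable effect on newly made HA and spread, and the drug's relative merit would be overstated.

The antibody should accompany the overlay. When only multicellular foci count, that can be where a stalk antibody gains most of its potency. On evidence limited to one antibody, overlay-only dosing matches continuous exposure, and washout needs roughly ten times as much. Adsorb virus for one hour at 37°C, then add 0.5% Avicel containing about eight threefold dilutions at full final concentration. Before the robot run, test both options by hand against continuous exposure in triplicate, and confirm that the overlay-only EC50 agrees with it within replicate variation.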